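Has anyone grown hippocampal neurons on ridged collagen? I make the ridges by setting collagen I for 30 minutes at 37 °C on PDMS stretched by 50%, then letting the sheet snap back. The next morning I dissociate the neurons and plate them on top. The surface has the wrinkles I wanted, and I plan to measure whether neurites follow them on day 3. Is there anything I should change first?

You can keep your procedure. Relaxing a stretched sheet after gelation can cause delayed death when neurons are inside the collagen as it is compressed. Yours arrive the next morning, so they never experience that compression, and the buckling supplies the ridges you want. Run your normal day 3 viability check alongside neurons on flat collagen. Then measure each neurite's angle θ from the ridge direction and average cos(2θ), using a fixed reference axis for the flat gels. A value near zero indicates no net alignment, while one indicates perfect tracking.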